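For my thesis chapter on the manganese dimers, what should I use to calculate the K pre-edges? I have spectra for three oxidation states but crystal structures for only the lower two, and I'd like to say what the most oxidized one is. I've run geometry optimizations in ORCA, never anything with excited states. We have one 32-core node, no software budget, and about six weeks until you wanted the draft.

Use TD-DFT in ORCA. It's free for academic work, it's a small addition to inputs you already know, and each spectrum should take hours on your node.

Start with the two known dimers. Optimize with TPSSh, def2-TZVP and D3BJ, using broken-symmetry solutions if they're antiferromagnetically coupled, and check the distances against the crystal structures. For the spectra, I'd use B3LYP with ZORA, the matching triple-zeta basis, RIJCOSX and CPCM. In the tddft block, restrict the donor window to the two manganese 1s orbitals for both spins, allow all virtuals, and turn on quadrupole intensities. Start with 60 to 100 roots and check that they span the pre-edge. Copy the example from your version's manual, since keywords have changed, and check the manganese spin populations before trusting any result.

Absolute energies will be off by tens of electronvolts, which is normal. Fit one shift, one intensity scale and one broadening (about 1 to 1.5 eV) to the known compounds, then hold them fixed. Build four to six candidates for the oxidized species, varying bridge protonation, terminal ligation and metal versus ligand oxidation, and treat them identically.

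Allow two weeks for the known compounds, two for the candidates and two for writing. If you can't reproduce the known pair by week two, check the scans for photoreduction, then try TPSSh for the spectra, since charge-transfer peaks are sensitive to exact exchange. Check the oxidized sample's scans regardless, as it's the most vulnerable. Multireference calculations in ORCA or OpenMolcas handle multiplets better, but won't fit this deadline.

The pre-edge may eliminate candidates without singling one out, so support the assignment with the edge position and any EXAFS or EPR. Narrowing it to two structures would still make a sound chapter.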